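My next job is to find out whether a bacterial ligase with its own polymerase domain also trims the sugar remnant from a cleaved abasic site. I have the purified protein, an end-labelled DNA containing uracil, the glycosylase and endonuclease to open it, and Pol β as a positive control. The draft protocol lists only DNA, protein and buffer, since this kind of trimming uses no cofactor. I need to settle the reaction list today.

Cofactor-free chemistry can still depend on an earlier step that needs cofactors. B. subtilis LigD shows dRP release only once the missing nucleotide is replaced, and a working Pol β control would never reveal that dependence. I cannot assume other ligases behave alike, so I will run gapped and filled DNA together. For the latter, I will anneal two adjacent strands covering every template base, giving the 3′-labelled downstream strand an extra, unpaired, 5′-phosphorylated deoxyuridine. UDG alone makes that a dangling dRP, which I can assay without nucleotides, with and without 0.6 mM MnCl₂.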